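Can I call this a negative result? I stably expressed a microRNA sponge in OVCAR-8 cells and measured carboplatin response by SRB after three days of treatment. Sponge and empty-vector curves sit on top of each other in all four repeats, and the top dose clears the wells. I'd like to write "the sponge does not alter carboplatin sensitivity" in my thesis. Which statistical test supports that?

Most people would compare the log IC50s, perhaps with an equivalence test. However, any test on these data describes only day three, and resistance as large as tenfold can be invisible that early. The suspected reason is that carboplatin kills slowly, so SRB counts doomed cells along with survivors. Your repeats would all share that error, and clearing the top dose says little about delayed death further down the curve.

Treat for 120 hours before writing that sentence:

1. Set up fresh 72-hour plates alongside, with both lines, on three or more separate occasions.
2. Plate sparsely enough to avoid confluence, extend the dilutions downward, and fix a baseline plate when dosing.
3. Scale each curve to that line's same-day untreated signal, and divide the sponge IC50 by the vector IC50.
4. If a gap opens, use the baseline to check growth differences, and blot for late PARP and caspase-3 cleavage.

The support for this effect is narrow, and your curves may stay together. In that case, write "no detectable effect after 72 or 120 hours."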